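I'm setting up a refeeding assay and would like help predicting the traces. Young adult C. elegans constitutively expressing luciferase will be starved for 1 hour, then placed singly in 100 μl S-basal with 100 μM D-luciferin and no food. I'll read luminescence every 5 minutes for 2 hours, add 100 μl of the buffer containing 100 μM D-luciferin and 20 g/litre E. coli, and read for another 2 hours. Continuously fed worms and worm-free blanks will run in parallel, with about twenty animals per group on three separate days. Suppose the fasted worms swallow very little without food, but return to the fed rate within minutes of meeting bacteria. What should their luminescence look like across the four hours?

Expect a low, fairly flat trace for the first two hours, followed by a sharp rise after the bacteria go in. The rise should begin within the first reading or two and approach the continuously fed level over roughly tens of minutes or less, then stay there. Fed worms should be bright throughout, and blanks should remain at background.

Luciferin enters mainly by ingestion, so a worm that swallows little supplies its luciferase with little substrate. The fasted signal will probably sit somewhat above the blanks because of residual pumping. A few hours without food should leave ample enzyme and ATP, so light can recover quickly once swallowing resumes, with a short lag for absorption.

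Could the addition itself produce the rise? The added liquid contains the same 100 μM luciferin as the well, so the concentration does not change. Nor is it replenishing an exhausted supply, since one worm consumes a negligible share of the roughly 10 nmol already present. Pipetting might disturb the animal for a reading or so, but that would not sustain fed-level brightness for two hours. The lasting change is the arrival of bacteria at a final 10 g/litre.

Individual traces will fluctuate, but the average of about twenty worms should show a clear step from low to high on each day, marking the return to feeding.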